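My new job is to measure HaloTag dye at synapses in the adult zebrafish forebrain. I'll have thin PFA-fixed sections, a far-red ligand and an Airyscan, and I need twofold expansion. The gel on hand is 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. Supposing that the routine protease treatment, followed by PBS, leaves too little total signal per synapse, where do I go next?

The awkward thing is that the substance being broken down is also the one keeping my reporter in the sample. A treatment can't tell the molecules that stiffen a specimen from chemically similar ones that carry its label. Making it milder may reduce the loss without ending it.

My dye reaches the gel only through protein. Cleavage could let it wash out, so weak synapses would vanish and the others would read low. I'd be tempted by hot SDS as the gentler option, but denaturation can release unanchored protein too.

The better question is whether I need to soften at all. For mouse brain in this gel, light anchoring and pure water can give about twofold expansion with no cracking. The restrained swelling probably reflects the anchoring, low acrylate and intact tissue in combination, so I'll borrow the whole recipe. That means 0.033 mg/ml acryloyl-X for an hour, gel solution on ice for 30 minutes, an hour at 37°C, and then directly into three hour-long changes of water.

I can only suspect that fish will behave likewise, especially as reports on mouse conflict. I'll image a single section before and after, checking landmark distances, cracks and distortion. Because doubling each dimension dilutes dye eightfold, I'll judge retention by background-subtracted sums over matched regions before committing more tissue.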